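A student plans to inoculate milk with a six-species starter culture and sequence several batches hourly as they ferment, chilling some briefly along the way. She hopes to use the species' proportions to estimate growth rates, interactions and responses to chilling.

1. How do her proportions arise? Sequencing samples a pool of DNA, losing the total load. A log-ratio Lotka-Volterra fit assumes that total is constant, although starters multiply enormously.

2. What could suffer? Growth rates can lose all agreement with absolute-abundance fits while interactions and perturbation effects hold up. That comes from limited mouse evidence and may not extend to milk.

3. What should she do? She should measure load and leave growth uninterpreted if Var(load/mean load) nears or passes the approximate cutoff of 1. Regardless, she should keep only parameters that withstand omitted batches and altered penalties and match a reference-subtracted absolute fit.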